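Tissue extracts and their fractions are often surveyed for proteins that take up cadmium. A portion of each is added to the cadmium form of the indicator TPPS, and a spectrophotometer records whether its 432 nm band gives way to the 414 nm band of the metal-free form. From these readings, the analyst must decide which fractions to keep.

Include SDS at a final concentration of 0.1%, adding it once the cadmium complex has formed. Otherwise, proteins can adsorb the metal-free indicator and displace its band toward 432 nm, making an active fraction look untouched. The detergent limits this association and lets the 414 nm peak emerge. Never discard a fraction on a detergent-free negative alone.

Experience with this dose is limited. Scan cadmium-free TPPS with and without your highest protein load, each with and without SDS, and use the lowest detergent concentration that holds the peak at 414 nm.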